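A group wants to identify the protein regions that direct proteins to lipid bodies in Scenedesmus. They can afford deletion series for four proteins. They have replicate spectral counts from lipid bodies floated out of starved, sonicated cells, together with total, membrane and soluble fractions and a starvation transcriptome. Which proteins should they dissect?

A deletion series needs a true resident, so consider how residents appear in counts.

Counts grow roughly with amount times length. A protein's share is therefore A = (count/length) / Σ(count/length), averaged over replicates.

Suppose it makes up a share s of true droplet protein, and droplets supply a fraction p of the floated protein. If the contaminating material contains none of it, A = ps. With share c in a control, its enrichment is ps/c.

Contamination lowers p, while shedding or residual droplets could raise c. A real coat protein can thus score about one against every control. The marker's ratio can neither define a threshold nor disqualify a preparation with intact droplets and plentiful marker. Yet p scales all residents equally, preserving their abundance order.

So take proteins with two or more peptides, found in every droplet replicate, drop obvious contaminants, and sort by A. The top 10% qualify without enrichment, which mainly settles near ties. Residence requires neither induction nor a hydrophobic anchor, so neither overrides A.

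This model is plausible but untested. Image several leading full-length fusions with a lipid stain, expect a minority to colocalize, and dissect those.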